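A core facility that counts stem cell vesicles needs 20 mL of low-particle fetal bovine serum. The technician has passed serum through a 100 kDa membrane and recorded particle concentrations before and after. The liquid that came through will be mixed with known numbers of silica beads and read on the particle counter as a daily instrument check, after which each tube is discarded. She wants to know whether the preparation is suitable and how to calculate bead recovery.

Begin with what the instrument sees. Each detected particle is either an added bead or background from the liquid. Call the added bead concentration S, the fraction detected r, and the background B. The measured concentration is then M = rS + B, which rearranges to r = (M − B)/S. Fluctuations in B make this estimate noisier, so a suitable diluent has a background that is low and steady relative to S.

A 100 kDa membrane lowers B very effectively, although it also retains most serum protein, including growth factors. That loss matters when the filtrate must nourish stem cells for days, because their growth can slow while viability looks normal. Here the filtrate only carries beads through an instrument. No term in the equation depends on cell growth, so ultrafiltration is an appropriate choice.

The technician should use the filtrate she has made. She should measure B in a bead-free aliquot at the same dilution, measure M with identical settings, and calculate r from replicate readings. Using aliquots of one batch keeps the daily checks comparable.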